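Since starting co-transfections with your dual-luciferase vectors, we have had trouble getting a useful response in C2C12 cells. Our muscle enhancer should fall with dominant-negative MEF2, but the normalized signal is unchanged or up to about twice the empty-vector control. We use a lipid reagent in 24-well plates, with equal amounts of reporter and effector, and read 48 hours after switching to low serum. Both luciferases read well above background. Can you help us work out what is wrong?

The likeliest problem is that the effector is lowering your Renilla signal, which inflates the ratio and can hide real repression. Compare the raw readings from your existing plates. If Renilla drops with the dominant negative, reduce the effector, since a 1:1 ratio can suppress the control promoter. Per well, try 200 ng reporter, 10 ng TK-Renilla and 0, 25, 50 or 100 ng effector, topped up to 500 ng with empty vector. If Renilla still falls, normalize firefly to total protein across replicate transfections.

If Renilla is steady, the enhancer may not be switched on, leaving little to inhibit. It should clearly exceed the minimal promoter alone and rise with differentiation. If it doesn't, use low-passage cells, switch to 2% horse serum near confluence, and read at 72 to 96 hours, once myotubes appear.

Otherwise, suspect the effector or the enhancer's dependence on MEF2. Run a multimerized MEF2-site reporter alongside your enhancer with its MEF2 sites mutated. If the multimer isn't repressed, check effector expression and confirm that it retains the MADS and MEF2 domains. If the mutant enhancer keeps full activity, other factors such as MyoD are probably driving it.

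Should C2C12 remain ambiguous, activate the enhancer with MEF2C, with or without MyoD, in 10T1/2 cells and titrate the dominant negative against that.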